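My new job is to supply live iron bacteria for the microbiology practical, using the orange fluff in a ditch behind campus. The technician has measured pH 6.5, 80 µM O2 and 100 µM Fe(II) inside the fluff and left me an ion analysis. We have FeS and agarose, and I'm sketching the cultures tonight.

Soft agarose would undersupply oxygen and iron, so I'll use liquid. But the cells will ride their oxides downward, and landing on FeS means almost no oxygen. I'll therefore lay plain agarose first and slant the FeS plug to one side, keeping a clear ledge for them. My medium will copy the ditch's major ions, and the headspace will start as air. That ledge is where O2 and Fe(II) must match the ditch, so I'll measure there in blank tubes and tune plug size or liquid depth before inoculating.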